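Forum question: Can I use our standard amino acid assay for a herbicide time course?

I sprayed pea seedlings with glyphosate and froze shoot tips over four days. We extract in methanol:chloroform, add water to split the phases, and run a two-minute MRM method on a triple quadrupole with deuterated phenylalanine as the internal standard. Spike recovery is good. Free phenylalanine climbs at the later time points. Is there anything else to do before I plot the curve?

Best answer: Re-extract first. Glyphosate can raise arogenate, which turns into phenylalanine in unbuffered extracts and could explain your climb. Deuterated standards and spikes only track losses.

Replace the water with cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry the upper phase, and redissolve it in 80% methanol with 1 mM NaOH. Arogenate also yields phenylalanine ions inside the instrument, so MRM cannot distinguish them. Separate them by zwitterionic HILIC and integrate only the peak matching your standard's retention time. The bias in pea is uncertain, so compare both extractions.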